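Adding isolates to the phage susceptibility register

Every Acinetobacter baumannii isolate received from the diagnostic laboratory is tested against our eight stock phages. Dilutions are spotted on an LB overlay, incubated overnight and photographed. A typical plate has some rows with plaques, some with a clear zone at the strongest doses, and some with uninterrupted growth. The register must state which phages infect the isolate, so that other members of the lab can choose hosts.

1. Score each row as plaques, clearing only or no effect. Only discrete plaques settle the question. Either of the other outcomes can conceal a phage that multiplies in broth, however often you replate, so take those pairs forward.

2. Choose a strain on which the phage plaques countably to serve as its indicator. Do not proceed without one, because a negative count would mean nothing. The propagation host may be unsuitable, and a capsule-deficient mutant may work.

3. Dilute the isolate's overnight culture 1:100 into three tubes of 6 ml LB, and add phage to roughly 10^4 PFU/ml. The small dose makes progeny easy to distinguish from input.

4. Prepare three controls. Phage with a known host proves the stock can grow, phage in sterile broth tracks carryover, and the isolate alone reveals prophages or inhibitors that could mark the indicator.

5. Incubate for three days at 37°C with shaking, subculturing 1:100 each day. Dilution removes any phage that is not replacing itself.

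6. Collect samples before each subculture and at the finish. Remove the bacteria by filtration, or with chloroform for tolerant phages, and count plaques on the indicator. The isolate's own lawn has already failed to show them.

7. Compare the counts with the carryover ceiling, which is the starting titre divided by 100^k after k transfers. Two transfers leave about 1 PFU/ml, whereas a 5 µl spot has a detection limit of 200 PFU/ml.

8. Enter "replicates in liquid" if phage stays detectable, well above carryover, and controls are clean. Enter "no infection detected" if it is lost but grows on the known host. Keep the lawn score in its own column, since it describes different conditions.

9. Restart from the original stock if amplification is late or confined to one tube, because a phage mutant may be responsible.

10. If suppression matters, compare OD600 with and without phage at a multiplicity of infection of 1. Check for aggregates and use only readings before clumping, roughly the first ten hours. An unchanged curve cannot overrule step 8, as replication need not reduce growth.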